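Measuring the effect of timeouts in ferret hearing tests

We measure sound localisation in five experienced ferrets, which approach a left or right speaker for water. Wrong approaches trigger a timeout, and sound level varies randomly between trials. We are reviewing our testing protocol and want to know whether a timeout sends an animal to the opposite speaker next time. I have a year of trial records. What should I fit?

Fit a GLM-HMM, a hidden-state choice model, with sound and bias inputs, choosing the state count on held-out sessions. Then estimate post-error weights on confidently engaged trials, retaining their true preceding trials.

An inattentive ferret that sticks to one speaker piles up repeated errors, so pooling can show repetition even if attentive animals switch. The giveaways are positive error weights that persist across lags and repetition that strengthens with each successive mistake.

This reversal may not extend to ferrets, and sorting can mimic switching, so also analyse simulations with state changes but no history effects.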